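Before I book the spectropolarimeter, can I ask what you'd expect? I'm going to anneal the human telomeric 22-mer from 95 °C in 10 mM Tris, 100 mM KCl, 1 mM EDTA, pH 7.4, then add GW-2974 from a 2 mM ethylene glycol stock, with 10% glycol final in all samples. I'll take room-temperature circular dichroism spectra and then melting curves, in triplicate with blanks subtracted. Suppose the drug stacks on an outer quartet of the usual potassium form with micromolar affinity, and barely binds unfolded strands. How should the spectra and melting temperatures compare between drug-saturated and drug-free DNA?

I'd start with the glycol, since it could alter the fold before the drug does anything. Cosolvents that lower water activity tend to stabilise quadruplexes, and concentrated ones, especially polyethylene glycol, can push this sequence towards the parallel form. But 10% ethylene glycol is a mild dose of a small molecule, and 100 mM potassium strongly favours folding. I'd expect a shift of a few degrees at most, shared by both samples, with no unfolding or wholesale conversion.

Next I think about the buffer. EDTA barely binds potassium and brings only a few millimolar sodium, too little to compete. Tris and chloride absorb mainly below the diagnostic wavelengths. Tris does lose roughly one pH unit on heating to the melting region, but this G-rich fold is insensitive over that range. The drug could become somewhat more protonated, which might change the size of the stabilisation but is unlikely to reverse it.

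Then I consider the drug itself. It is achiral, so it has no CD when free, although binding may induce a weak signal. Its absorbance, or some loss to the cuvette walls, should be tolerable at tens of micromolar in a clear solution. Stacking on an outer quartet leaves the guanine stack underneath largely intact, while preferential binding to folded DNA must make that state harder to melt.

So I'd expect similar spectra and a higher melting temperature with drug. Both samples should show the hybrid potassium signature, with a maximum near 290 nm, a shoulder near 265–270 nm and a trough near 240 nm, perhaps with modest amplitude differences. Following 290 nm, I'd estimate a drug-free midpoint of roughly 65 °C, rising by a few to about ten degrees, depending on the free drug concentration and its affinity when hot. I'd book the instrument.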